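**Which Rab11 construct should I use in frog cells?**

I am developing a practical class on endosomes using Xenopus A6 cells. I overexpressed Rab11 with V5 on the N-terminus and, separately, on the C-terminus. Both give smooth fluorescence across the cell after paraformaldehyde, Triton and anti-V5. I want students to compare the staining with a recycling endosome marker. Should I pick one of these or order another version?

Permeabilize with digitonin and wash before any fixative touches the cells. Surplus soluble Rab is probably covering the endosomes, and Triton cannot remove it after crosslinking. Keep the N-terminal construct, which leaves the prenylation site free, but expect no cure from retagging. Overexpressed Rab12 masks its own Golgi signal in either orientation.

1. Make cold buffer containing 20 mM HEPES at pH 7.2, 110 mM potassium acetate and 2 mM magnesium acetate, and rinse the cells gently twice.
2. Leave them on ice for 5 minutes in buffer with 40 µg/mL digitonin.
3. Pass them through a 1× rinse, 5 minutes of 5× buffer and a final 1× rinse.
4. Fix and immunostain normally.

This HeLa recipe has not worked equally well in every lab, so rehearse it with unextracted, untransfected and soluble GFP controls. Raise the digitonin if cytoplasmic GFP persists, lower it if cells lift, and swap 5× for 1× if V5 washes away. Tell students that the images show only protein that survives the washes.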